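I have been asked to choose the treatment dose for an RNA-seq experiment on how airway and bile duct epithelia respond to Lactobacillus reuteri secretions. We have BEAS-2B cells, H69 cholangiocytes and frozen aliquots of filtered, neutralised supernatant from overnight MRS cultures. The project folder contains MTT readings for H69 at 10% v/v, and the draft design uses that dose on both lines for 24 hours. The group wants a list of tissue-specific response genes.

Before I think about genes, I need to know what else goes into those wells. A 10% dose of supernatant is also roughly a 10% dose of MRS. Broth alone can halve the BEAS-2B MTT signal at around 3% in a day, whereas H69 takes about ten times as much. My "airway-specific" list could simply describe broth injury.

Could I subtract a 10% broth control? No, because I would be comparing two badly damaged cultures. The neutralisation does not remove this toxicity either. I need a pilot first.

1. I will pH-match uninoculated MRS and plate both lines with the medium and cell density planned for sequencing.
2. I will add 80 µL of broth to 1,920 µL of medium to make 4%, then pass 1 mL into 1 mL six times, reaching 0.0625%. Supernatant gets the same treatment. Both lines receive these doses, and H69 gets extra ones towards 40%.
3. After 24 hours, I will run MTT and calculate viability as 100 × (treated − blank)/(untreated − blank).
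4. Each line's ceiling will be the highest broth dose leaving about 90% viability. A fall of 30% or more is cytotoxic. I should be ready for a BEAS-2B ceiling under 1%.
5. Below the ceilings, I will divide supernatant viability by matched broth viability and plot both against untreated cells. If the curves coincide, I have shown no bacterial toxicity.
6. I will choose one sequencing dose that both lines tolerate and include broth controls at that dose. The old 10% stays on the pilot plate only as a reference.

If that exposure seems too small, I could dilute the material retained by a 10 kDa filter in RPMI and titrate again, although I would lose the small metabolites. The tolerance figures I am starting from rest on limited evidence, so our own plate decides the dose.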